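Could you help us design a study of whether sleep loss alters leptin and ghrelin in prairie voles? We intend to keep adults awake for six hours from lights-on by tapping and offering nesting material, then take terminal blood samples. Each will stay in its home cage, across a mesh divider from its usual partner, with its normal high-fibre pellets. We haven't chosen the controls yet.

With voles most people would ask about isolation, but yours keep their partners beside them. I'd concentrate on the fact that your outcomes report the body's energy budget, and your treatment can alter both income and spending. Leaving food available doesn't make those balance, and any gap travels with the treatment into the results.

A shortfall would tend to lower leptin and raise ghrelin, which is just the pattern you might announce as an effect of lost sleep. Extra meals could conceal it. Mice kept awake on your schedule can shed about 5% of their weight on free chow, although the picture varies by laboratory, with intake anywhere from flat to more than doubled. Voles spread their activity and meals around the clock, so treat this as a possibility to check.

Start with a pilot of disturbed and resting voles. Weigh the pellets and collect the crumbs. Weigh each animal at the intended sampling time on two baseline days and again after treatment, using its own mean as the reference.

If the wakeful voles eat more, match intake or take pellets from both groups, but keep weighing, as a larger appetite can coexist with a deficit. If they lose weight, pair-feeding alone will leave that loss uncontrolled. Use three groups, all with water: resting with food, awake with food, and resting without food. Adjust the fast to give a similar loss, and record sleep, since hunger may keep them up. This is a reasoned design that still needs validating. Sample everyone at the same hour without refeeding, and look for hormone changes that set the awake group apart from both others.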